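More green cells at every higher dose looks like proof that a drug activates a fluorescent reporter. With the inhibitor trans-Ned 19, that reading can be wrong. The compound's own fluorescence reaches the cytometer's green detector and lifts negative cells over a threshold set without it. The general point is that a detector adds up all contributions, including those missing from the control.

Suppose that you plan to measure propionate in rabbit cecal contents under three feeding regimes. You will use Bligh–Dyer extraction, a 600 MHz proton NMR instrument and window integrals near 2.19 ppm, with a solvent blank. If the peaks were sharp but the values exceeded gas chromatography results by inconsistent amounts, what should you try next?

A complex sample is again being judged against a control that lacks its other ingredients, so their signal would be assigned to the target.

| Cytometry | NMR |
|---|---|
| Reporter | Propionate |
| Green detector | Integration window |
| Drug fluorescence | Possible underlying resonances |
| Drug-free control | Solvent blank |
| False activation | False feeding effect |

The match stops at the remedy. Cells can be obtained without the reporter, but you have no equivalent cecal contents without propionate.

Bligh–Dyer extracts of feces can hold broad, variable background at 1–5 ppm that raises integrals without blurring the peaks. In rabbit cecal material this is a suspicion, so test it. Overlay equally scaled spectra and see whether the gaps between peaks sit at different heights. Spin matched water extracts through 3 kDa filters, rinsed ten times, at 14,000 × g for 30 minutes at 4 °C. If large molecules are responsible, the baselines should flatten and converge. In that case, filter every sample, or tune a local-minimum subtraction against the filtrates. Treat the 175 Hz search width that suits rat feces only as a starting value.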